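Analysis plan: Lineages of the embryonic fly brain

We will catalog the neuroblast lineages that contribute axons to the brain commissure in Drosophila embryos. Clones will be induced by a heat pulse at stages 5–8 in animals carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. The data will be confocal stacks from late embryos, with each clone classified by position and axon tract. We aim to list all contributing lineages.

Brain neuroblasts delaminate over several stages, many of them after the proposed pulse. In the ventral nerve cord, that pulse undersamples six late-delaminating lineages, about a fifth of the total, and separate embryos shocked at stage 11 supply them. Whether the brain behaves likewise is unsettled, so we will include a stage 11 cohort and check.

Siblings from one-hour collections will be shocked early, shocked late or left unshocked. Each shock will last 28 minutes at 37°C. We will first tally each target lineage per embryo in each group. Frequent clones in unshocked animals will mean correcting leak before proceeding. For a target that remains scarce, we will try a pulse nearer its delamination, an unproven remedy. These tallies can reveal a sampling gap but cannot explain it.

Early cord lineages usually lack their first-born cells under either timing, so we will not treat an unlabeled commissural axon as absent.

We will retain both cohorts if any target comes mainly from the later one, and drop it only if early induction covers our targets.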